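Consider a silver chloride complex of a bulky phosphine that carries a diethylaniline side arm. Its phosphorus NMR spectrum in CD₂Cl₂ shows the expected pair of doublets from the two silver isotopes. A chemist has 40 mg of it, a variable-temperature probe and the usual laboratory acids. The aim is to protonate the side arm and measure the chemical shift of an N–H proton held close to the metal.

Add one equivalent of HCl at dry ice temperature. Chloride apparently binds silver, giving a soluble ammonium dichloroargentate zwitterion that keeps phosphorus coordinated. Triflic acid, the conventional choice, can give phosphonium salt and solid AgCl even when cold. HBF₄ is untested but probably shares this risk.

Transfer cold and record proton-decoupled ³¹P at −70 °C. If the signal is featureless, warm to −60 and then −50 °C, seeking a broad Ag–P doublet. Further warming risks decomposition. This guidance rests on one ligand and a computed assignment, so establish your own temperature window.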